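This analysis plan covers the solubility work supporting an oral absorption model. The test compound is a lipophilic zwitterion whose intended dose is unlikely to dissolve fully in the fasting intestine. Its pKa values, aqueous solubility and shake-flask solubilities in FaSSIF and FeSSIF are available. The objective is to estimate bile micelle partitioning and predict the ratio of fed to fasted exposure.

Micellar solubility depends on lipid composition as well as bile salt concentration. Oleic acid, absent from standard media, can halve fasted solubility and shift fed solubility either way with pH, so standard coefficients may understate the ratio.

We will measure matched media with and without oleic acid/cholesterol (fasted, 0.53/0.027 mg/mL at pH 6.5; fed, 6.5/0.72 mg/mL at pH 5, 6.5 and 7). Neutral and ionized coefficients will be fitted separately to the standard and supplemented pairs, and both sets simulated. Because evidence across compounds is lacking, our preference for the supplemented set remains provisional until checked against fasted clinical exposure.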